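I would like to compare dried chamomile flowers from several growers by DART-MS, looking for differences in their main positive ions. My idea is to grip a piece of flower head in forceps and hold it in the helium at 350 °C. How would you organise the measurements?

Enclose each piece in a cone of twice-folded filter paper, clamped shut with its tip on the gas axis. Dried leaves are known to suffer heat damage and shed into the instrument when held bare, and your crumbly flowers are similar enough to treat alike. With leaves, the cone prevents visible damage and contamination, though most ions lose some signal-to-noise. Accept that trade and borrow the leaf settings: 10 mg, 350 °C, a 50 V grid and 30 seconds, with an empty cone before and after each grower's sample.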